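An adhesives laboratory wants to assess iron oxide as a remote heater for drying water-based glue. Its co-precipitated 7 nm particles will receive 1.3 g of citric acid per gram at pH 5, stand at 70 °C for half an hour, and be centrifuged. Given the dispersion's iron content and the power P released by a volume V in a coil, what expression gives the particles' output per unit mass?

Heat comes from magnetic oxide at concentration c, so P = ScV, where S is the output sought. An iron assay measures 0.7c plus any nonmagnetic iron. Following this acid treatment and spin, those two amounts are frequently comparable, so treating all the iron as active roughly halves S.

Magnetization can supply c independently. In strong fields, the cores contribute a nearly constant moment, while paramagnetic iron contributes one proportional to field. The zero-field intercept of that line thus belongs to the cores: m₀ = σcv, for aliquot volume v and core magnetization per mass σ.

To obtain it, measure the final dispersion frozen at 250 K up to 5.5 T, deduct water's diamagnetic moment, and extrapolate the linear upper range. Rearranging gives c = m₀/(σv), and substitution gives

S = Pσv/(m₀V).

Because S is proportional to σ, declare the value adopted, with 50 A·m²/kg a working choice at this size. Compare 0.7c with the assay to see how much iron is inactive, and judge the particles by S.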